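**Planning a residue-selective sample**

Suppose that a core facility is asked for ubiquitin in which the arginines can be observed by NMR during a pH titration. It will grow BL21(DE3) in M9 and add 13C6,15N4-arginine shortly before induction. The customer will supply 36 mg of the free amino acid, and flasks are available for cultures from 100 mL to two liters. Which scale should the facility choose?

The usual economy is to stretch the label across a large culture, but this wrongly assumes that incorporation falls only in proportion to dose. In this system it stays low up to about 40 mg/L, then rises steeply to a high, incomplete level at 80–120 mg/L. Two liters, at 18 mg/L, would yield mostly unlabeled protein.

The reason is unsettled. Arginine might be drawn into other pathways, including polyamine synthesis, or a small dose might simply be consumed by early growth, leaving the cells' own supply to make the protein. More label helps in either case, so the procedure is the same.

The first thing to try is about 300 mL at 110 mg/L, accepting a lower yield. One serviceable schedule adds arginine at an OD600 of 0.6 and 1 mM IPTG 30 minutes later, with harvest three hours after induction.

Results are not uniform across laboratories. Use the spare 3 mg for 10 mL trials at 0, 40, 80 and 120 mg/L, measuring peptide labeling by mass spectrometry against the blank. These establish the dose, though not the cause. Once incorporation is confirmed, grow the 300 mL culture.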